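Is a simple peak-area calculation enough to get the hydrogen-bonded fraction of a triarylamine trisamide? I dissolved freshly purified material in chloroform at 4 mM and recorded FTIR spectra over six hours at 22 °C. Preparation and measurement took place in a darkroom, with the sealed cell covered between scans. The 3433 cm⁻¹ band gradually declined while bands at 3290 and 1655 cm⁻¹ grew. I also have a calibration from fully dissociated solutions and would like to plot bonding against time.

Yes, the usual calculation is appropriate. It becomes unreliable when light partly oxidises a triarylamine in a chlorinated solvent, because radical cations and the neutral molecules associated with them also lose free N–H absorbance. Your fresh material was prepared and measured in the dark, so that cause is absent. The growing bands are also where ordinary hydrogen-bonded stacks absorb.

Integrate the 3433 cm⁻¹ band with a consistent baseline to obtain A, then calculate α = 1 − A/(cℓε) at each time. Use the total molecular concentration for c, your cell's path length for ℓ, and the integrated absorptivity from your calibration for ε. Make sure that c and ε both refer to moles of molecules, since mixing molecules with amide groups introduces a factor of three.

Plot α as the estimated fraction of N–H groups that are bonded, with the normal calibration and integration uncertainties. State the temperature and count time from dissolution. Solutions at a few millimolar can be metastable, so slow assembly without light is entirely plausible.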